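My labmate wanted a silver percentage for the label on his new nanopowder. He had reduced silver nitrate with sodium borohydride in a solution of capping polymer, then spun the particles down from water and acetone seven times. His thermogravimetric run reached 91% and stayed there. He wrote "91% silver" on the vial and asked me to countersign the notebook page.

A plateau appears once nothing more burns or evaporates, and sodium borate can still be in the pan at that point. It forms from borohydride and can come down with the particles whenever acetone is added, even on the seventh wash. For now, the label should read "at most 91% silver".

Before I sign, he should digest a weighed sample in nitric acid, titrate the silver with thiocyanate, and divide the silver mass by the sample mass. If that falls short of 91%, he should test for boron and sodium, wash in water alone and reassay.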